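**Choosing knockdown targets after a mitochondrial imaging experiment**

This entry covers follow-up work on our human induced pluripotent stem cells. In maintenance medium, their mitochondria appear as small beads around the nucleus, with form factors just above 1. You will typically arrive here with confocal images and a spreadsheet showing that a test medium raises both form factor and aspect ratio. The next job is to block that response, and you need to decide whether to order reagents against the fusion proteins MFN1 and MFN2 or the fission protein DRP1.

Hold the order until you know whether the mitochondria became larger or smaller. Reading the higher scores as fusion could commit you to months of work on the wrong machinery.

1. Confirm the baseline in your own controls. Form factor is perimeter²/(4π × area), so a circle scores 1 and any departure scores more. Beads can therefore gain form factor by lengthening or by pinching apart. Aspect ratio responds to both changes as well.

2. Open the raw images of the top-scoring objects. Note whether they are smooth tubes, budded beads, dumbbells or clusters. Treat this as a clue only, because confocal resolution of roughly 200–250 nm can conceal necks and join neighbors.

3. Obtain transmission electron micrographs of both conditions, fixed at the time point used for confocal imaging. The choice of target rests mainly on this step, because it gives a size measurement independent of the fluorescence outlines.

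4. Record the maximum Feret diameter, meaning the greatest distance across a profile, for about 100–150 mitochondria per condition from several independent cultures. Plot entire distributions alongside culture means, because a single slice can make a long mitochondrion look short.

5. Choose the target from size and shape together. Smaller profiles with a raised form factor support fragmentation, making DRP1 the sensible first test. Longer profiles with unbroken tubules support elongation and justify starting with the mitofusins. If size is inconclusive, leave the direction open.

6. If you suspect that fragments are being cleared, look for depolarization, mitochondria within autophagic vacuoles, greater autophagic flux and lower citrate synthase activity. These would make mitophagy more plausible.

7. Record the choice as a hypothesis. Direct evidence that budding drives such score increases is limited, and fixed cells cannot reveal rates. Use live imaging if the project depends on how often fission or fusion occurs.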